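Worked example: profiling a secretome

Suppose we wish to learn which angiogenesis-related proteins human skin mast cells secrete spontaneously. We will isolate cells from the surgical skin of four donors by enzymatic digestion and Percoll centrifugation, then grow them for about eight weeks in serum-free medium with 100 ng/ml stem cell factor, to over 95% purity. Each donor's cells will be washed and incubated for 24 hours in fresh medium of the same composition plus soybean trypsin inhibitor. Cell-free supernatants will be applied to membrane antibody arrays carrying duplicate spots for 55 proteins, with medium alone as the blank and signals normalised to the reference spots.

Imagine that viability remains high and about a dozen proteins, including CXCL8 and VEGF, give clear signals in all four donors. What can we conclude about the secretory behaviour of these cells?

Each protein begins with synthesis in a cell, so the first question is what drives that synthesis. No antigen is added, but the collection medium has the same composition as the growth medium and therefore contains 100 ng/ml stem cell factor. This is a strong dose of the ligand for KIT, which signals through MAP kinase and PI3 kinase and can promote mast cell cytokine and growth factor output as well as survival. The cells are thus stimulated throughout the 24 hours. The medium blank cannot correct for this, since it contains no cells to respond, and agreement among donors cannot help because all receive the same stimulus. A severalfold effect, which is plausible, could decide whether a spot is visible at all.

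The proteins next enter the medium. Washing removes earlier products, and high viability makes leakage an unlikely main source. The few contaminating cells could contribute to individual spots but are unlikely to explain the whole profile.

Once released, some protein stays bound to cells or proteoglycans, and some is degraded. Soybean trypsin inhibitor restrains chymase and cathepsin G, although not tryptase. These losses mainly weaken signals, so they limit the meaning of blank spots without undermining clear positives. On the membrane, each antibody pair has its own sensitivity, and reference spots do not make amounts comparable between proteins.

The result shows that cultured skin mast cells release these dozen proteins, including CXCL8 and VEGF, in the presence of stem cell factor and without IgE receptor crosslinking. It does not establish spontaneous secretion, and some signals would probably shrink or vanish without the factor. Identifying which requires washed cells from each donor to be incubated with and without stem cell factor, ideally with a KIT inhibitor arm, followed by viability checks and quantitative ELISAs.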